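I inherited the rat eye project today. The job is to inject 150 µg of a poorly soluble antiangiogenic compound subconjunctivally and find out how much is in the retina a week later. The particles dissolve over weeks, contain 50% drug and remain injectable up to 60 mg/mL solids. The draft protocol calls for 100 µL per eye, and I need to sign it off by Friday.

My instinct is to approve it, since more wetted sclera should mean more absorption. But that counts only the way in. Spreading the particles may also hand more drug to conjunctival vessels and lymphatics, and a swollen bleb can leak. With slowly dissolving particles, dilution could leave me with severalfold less in the retina.

How small can I go? Dividing dose by loading times maximum solids gives 150/(0.5 × 60) = 5 µL. I will propose that, placed posteriorly, with any reflux noted. First I need to expel several mock doses into vials and assay them, because settling or dead space could spoil so small an injection.

I shouldn't treat the gain as certain, as the support is limited and the clearance explanation unproven. I will keep a 100 µL group that differs only in saline, and set the quantification limit for that group. Assaying injection sites straight after dosing and again later should help me tell drug that never stayed from drug that cleared faster.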